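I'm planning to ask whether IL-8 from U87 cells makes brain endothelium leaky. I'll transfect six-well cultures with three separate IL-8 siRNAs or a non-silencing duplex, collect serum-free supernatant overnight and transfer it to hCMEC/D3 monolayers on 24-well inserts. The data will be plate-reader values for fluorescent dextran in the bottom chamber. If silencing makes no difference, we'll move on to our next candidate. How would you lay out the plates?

Give every supernatant two sets of inserts, one undiluted and one at 1:20. U87 medium is very potent, and at full strength it may mask a good knockdown, costing you a valid candidate. Evidence for that masking is thin, but at 1:20 IL-8 knockdown does reduce the leak, and this layout shows you both.

1. Match U87 numbers across cultures and confirm depletion by ELISA for each siRNA.
2. Dilute part of every supernatant, including the control, by adding 100 µL to 1.9 mL of serum-free medium.
3. Treat starved monolayers with both strengths in the same run, keeping serum-free inserts as the baseline.
4. Add 40 kDa FITC-dextran at 1 mg/mL and measure passage at 1 hour.
5. Compare each knockdown with control at the same strength, and report both comparisons.

If neither shows a gap, first try adjusting the dilution until the control leak is partial, and then an IL-8 neutralising antibody at 2 µg/mL, preincubated with the medium. If only the diluted media differ, work at 1:20 and add recombinant IL-8 back to the diluted control's level. If that restores the control leak, attribute the difference to IL-8 at that dose.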